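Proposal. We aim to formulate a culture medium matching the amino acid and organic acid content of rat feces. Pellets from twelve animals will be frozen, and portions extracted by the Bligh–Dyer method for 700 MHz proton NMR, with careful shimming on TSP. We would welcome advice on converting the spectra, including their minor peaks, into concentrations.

Review. You need absolute amounts from small signals in an unpurified mixture. In that setting, other constituents can respond at the same position and be counted too. Spores almost lacking dipicolinic acid, for example, can seem full of it because something else absorbs the same ultraviolet light. Simple integration could similarly overstate your minor metabolites, giving too rich a medium.

These extracts can retain broad, variable background at 1–5 ppm however sharp the lines, and it must be removed before integration. Since Bligh–Dyer extraction may also lose metabolites, I recommend ultrafiltered fecal water for all twelve animals. Wash 3 kDa filters ten times, centrifuge at 14,000 × g for 30 minutes at 4 °C, and integrate the filtrates' spectra. Confirm the key ingredients by standard addition.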